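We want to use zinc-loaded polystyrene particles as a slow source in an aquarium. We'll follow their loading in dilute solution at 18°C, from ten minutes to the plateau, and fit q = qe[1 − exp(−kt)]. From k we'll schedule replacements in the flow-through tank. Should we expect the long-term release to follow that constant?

Expect it to be slower. You're giving one coefficient sole responsibility for something that may have two contributors, and a fit credits whatever is missing to whatever is available. In brain imaging, activity associated with confidence gets credited to an option's value when confidence, which rises with value, is left out of the regression.

Your missing contributor is the rapid uptake that occurs while diffusion layers develop in the polymer. It can supply half the load, and your equation books it under k. You would predict too short a release time and discard particles that still hold zinc.

Forcing one exponential through zero can make k up to roughly ten times too large, even with small fitting errors. Add samples in the first minutes, keep solution depletion below 10%, and model the transient explicitly. Failing that, fit q = qe − (qe − q0)exp(−kt), leaving q0 adjustable and excluding (0,0). This usually comes within about twofold of the fuller model, so allow that margin in your schedule.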